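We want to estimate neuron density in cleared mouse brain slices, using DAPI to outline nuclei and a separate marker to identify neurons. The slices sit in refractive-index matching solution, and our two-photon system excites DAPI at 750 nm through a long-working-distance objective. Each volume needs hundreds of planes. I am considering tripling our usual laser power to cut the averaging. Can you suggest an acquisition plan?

Find out which power leaves more dye after delivering the photons you need. Fading per frame ignores the averaging you would save, and a borrowed power law could mislead you either way. DAPI in fixed, antifade-mounted cultured cells at 590 nm and 2.5–10.5 mW fades 3–9 times faster on tripling, although a cubic rule says 27. Your wavelength, optics and medium differ, so your slices need their own measurement.

In an expendable slice, select six fresh fields at matching depth. Record a short baseline of each at a single low power. Then image three at your usual power and three at triple until the signal declines, leaving detector gain alone and avoiding clipped pixels.

Accumulate each nucleus's background-subtracted counts and divide by its baseline brightness. Use that as the horizontal axis, with the fraction of signal retained as the vertical.

Adopt the tripled power if its curve coincides with or exceeds the other, with tissue and neuronal marker unharmed. If not, acquire the volumes at your present setting.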